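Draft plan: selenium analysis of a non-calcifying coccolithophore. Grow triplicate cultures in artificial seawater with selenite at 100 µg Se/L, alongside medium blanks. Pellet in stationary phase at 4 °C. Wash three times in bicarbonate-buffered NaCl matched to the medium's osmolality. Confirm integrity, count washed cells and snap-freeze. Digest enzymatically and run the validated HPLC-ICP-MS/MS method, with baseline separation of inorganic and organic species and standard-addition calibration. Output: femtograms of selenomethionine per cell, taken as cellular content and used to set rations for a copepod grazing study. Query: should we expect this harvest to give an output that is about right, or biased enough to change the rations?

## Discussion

I first wonder whether anything outside the cells could be counted as cellular selenomethionine. Selenite carried over from the medium or adsorbed to surfaces could inflate total selenium, but this output is one organic species, separated at baseline from the inorganic forms. Three washes reduce dissolved carryover, medium blanks reveal background, and tandem mass spectrometry with standard addition addresses spectral interference and matrix effects. With no coccoliths, there is also no mineral coat to trap selenium or shed particles that confuse counting.

Next I consider selenomethionine that is present but lost before measurement. A hypotonic rinse could release soluble contents, but this wash is osmotically matched and buffered. Cold saline lacking calcium and magnesium might still stress membranes. However, integrity is checked, and protein-bound selenomethionine would stay inside through any brief leakiness. Cells lost during pelleting do not lower the result, because counting follows washing. Snap-freezing limits further metabolism, and volatile selenium compounds are not the analyte.

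Incomplete digestion or oxidation to the selenoxide could hide some of the amino acid. Those are ordinary recovery questions that a validated method should cover, and nothing about this uncalcified alga or its harvest suggests to me that they would be unusually severe.

Finally, stationary cells may contain a different amount from growing cells. That would be a true biological difference, and the measurement remains appropriate for rations drawn from cultures grown to the same stage under the same conditions.

I expect, with reasonable confidence, that this harvest will give a per-cell value that is about right, with no bias large enough to change the rations. I would run it as drafted.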